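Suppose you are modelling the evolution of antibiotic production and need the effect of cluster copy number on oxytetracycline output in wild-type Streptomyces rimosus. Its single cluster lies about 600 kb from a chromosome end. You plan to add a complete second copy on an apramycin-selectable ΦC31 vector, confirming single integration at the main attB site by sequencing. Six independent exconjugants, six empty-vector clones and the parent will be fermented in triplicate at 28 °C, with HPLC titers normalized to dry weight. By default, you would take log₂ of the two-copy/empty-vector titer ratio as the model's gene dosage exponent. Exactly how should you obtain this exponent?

If titer scales as dosage raised to a power b, then log₂ of the titer ratio equals b provided that the added cluster doubles the effective dosage. The empty-vector clones share the backbone, apramycin selection and disrupted attB site, so these effects are reasonably controlled, and the parent reveals their size. Sequencing excludes multiple integrations, while dry weight accounts for simple differences in biomass.

The two copies, however, occupy different places. The native cluster lies in an arm of the linear chromosome, whereas the main attB site lies in the core. These regions can differ in transcriptional activity and, during replication, in abundance, although laboratories report mixed results on whether relocation alters a cluster's output. If the added copy is r times as effective as the native one, the titer ratio is (1 + r)^b. For illustration, a strictly proportional response with r = 2 would triple the titer and give an apparent exponent of 1.58. All six exconjugants share the site, so replication cannot expose this bias.

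Separating position from dosage requires a strain whose only cluster is at attB, made by cleanly deleting the native cluster and integrating the same construct. Let its normalized titer be A, that of the empty-vector clones N, and that of the two-copy clones D. If effective dosages add and the model's power law holds, then D^(1/b) = N^(1/b) + A^(1/b). This reduces to the default calculation when A equals N.

The arms of S. rimosus are also prone to large deletions and amplifications, which could alter native copy number in any clone without affecting attB. Genome-wide read depth should therefore confirm the intended dosage in each group.

The default ratio risks building a position effect into the model as a dosage effect. The exponent should instead be obtained by fermenting the attB-only clones alongside the others and solving the three-titer equation numerically, with an interval from resampling independent clones. If D does not exceed both single-copy titers, no positive exponent fits.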